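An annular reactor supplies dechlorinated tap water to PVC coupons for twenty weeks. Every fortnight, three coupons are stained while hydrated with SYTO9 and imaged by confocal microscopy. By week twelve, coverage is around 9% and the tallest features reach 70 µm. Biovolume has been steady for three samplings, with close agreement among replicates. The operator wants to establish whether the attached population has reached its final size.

Start with how a voxel becomes foreground: it must contain material, receive dye, and return enough light. Measured biovolume is therefore

B = foreground voxels × voxel volume ÷ imaged area = f × V,

where V is true volume per area and f is the fraction detected.

B tracks V only while f stays constant. Even thin, sparse biofilms can concentrate their cells in clusters that stain as shells. As these enlarge, f falls, and a severalfold population increase can leave B nearly flat. Replicates share this loss, so their agreement cannot exclude it.

One equation cannot determine two unknowns, so two further observations are needed. First, examine XZ and YZ sections through the largest clusters at every sampling, since projections conceal dark cores. Second, split each coupon, sonicate and scrape the unimaged half, and measure cell counts and intracellular ATP. Amount per area equals concentration × pooled volume ÷ sampled area.

If these rise while clusters look hollow, take the trend from them and treat B as a minimum. Their ratio to B supplies no correction factor, because cells and matrix can vary independently.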